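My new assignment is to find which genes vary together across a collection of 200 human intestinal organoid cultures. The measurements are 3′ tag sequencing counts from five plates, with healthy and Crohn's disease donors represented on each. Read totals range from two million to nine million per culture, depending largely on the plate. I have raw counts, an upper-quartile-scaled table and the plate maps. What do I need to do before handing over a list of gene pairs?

I can't assume the scaled table will do. In bulk RNA-seq of human tumours, many genes' counts aren't proportional to library size, the total read count. Scaling undercorrects the steep genes and gives flat ones a downward trend. Tumour cohorts pooled across periods of very different depth show false correlations and miss real ones, and a tidy PCA plot is no protection.

Why would that be? Probably the leftover trends raise a correlation when they run the same way and lower it when they oppose, though library size could be standing in for other batch differences. I needn't settle this, since my check picks up library size or anything tracking it.

For organoid tag counts, neither the size of the errors nor the benefit of correction is established, so I'll test first. I'll calculate each scaled gene's Spearman correlation with raw library size, then repeat many times with library sizes shuffled among cultures. A real spread wider than nearly all the shuffled ones means dependence. A narrow spread won't exclude other artefacts, such as flow cell chemistry.

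If I find dependence, I'll try RUV-III, the gene-by-gene correction I'd use by default on pooled tumours:

1. I'll take logs of the raw counts and use donor diagnosis for roughly homogeneous groups spanning plates.
2. I'll choose control genes that reflect unwanted variation but little biology.
3. I'll average each group within every plate holding at least two or three members, and treat those averages as replicates across plates.
4. Where a plate holds 12 or more of a group, I can also pair the average of its three largest libraries with that of its three smallest.
5. I'll try several numbers of factors, repeating the shuffles and checking known diagnosis markers each time.

I'll adopt a corrected table if dependence falls and those markers survive. The shuffles go first, before any pairs leave my desk.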